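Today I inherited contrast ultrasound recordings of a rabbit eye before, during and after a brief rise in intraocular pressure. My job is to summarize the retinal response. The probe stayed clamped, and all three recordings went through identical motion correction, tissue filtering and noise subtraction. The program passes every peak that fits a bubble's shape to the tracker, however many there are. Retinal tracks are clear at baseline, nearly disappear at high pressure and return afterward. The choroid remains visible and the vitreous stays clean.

A faint layer disappearing beside a bright one makes me ask whether its bubbles had to compete for a fixed number of detections. That happens when software keeps only the strongest peaks in each frame and the frames fill their allowance. In that case I would reprocess without the allowance before saying anything about flow.

Here every acceptable peak goes to the tracker, so there is no allowance to remove. The clean vitreous also suggests that false localizations are scarce, and the baseline and recovery maps show that these settings can resolve this retina.

I'll do the ordinary analysis. I'll draw one retinal region on the baseline map, carry it across the aligned recordings, and calculate vessel density and track speed over equal durations. As usual, I'll confirm that contrast delivery was comparable and that the anatomical landmarks stayed in plane. Then I'll express each value relative to baseline.

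My summary will describe a reversible fall in detectable retinal perfusion during raised pressure. I won't claim that flow stopped completely, because tissue filtering also removes very slow bubbles.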